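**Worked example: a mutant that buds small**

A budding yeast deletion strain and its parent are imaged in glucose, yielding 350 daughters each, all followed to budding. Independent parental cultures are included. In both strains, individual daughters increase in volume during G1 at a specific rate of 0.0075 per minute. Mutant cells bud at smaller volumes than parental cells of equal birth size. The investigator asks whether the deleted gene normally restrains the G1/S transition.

Budding volume can mislead when strains grow at different rates. For doubling times of 86–124 minutes, equally sized newborns wait about equally long, so a slower strain buds small without any change in timing. Such strains must be compared on G1 duration.

Here both grow at 0.0075 per minute. Since ln(V_bud/V_birth) = μT, with μ the specific growth rate and T the time in G1, a smaller gain must reflect a shorter G1. The ordinary volume comparison is sound.

Proceed by grouping daughters into birth-size bins across the range the strains share. In each bin, subtract the parent's median log gain from the mutant's, and then average over bins. Test each bin with a rank-sum test, combine the P values by Fisher's method, and treat the independent parental cultures identically to see how large a difference arises by chance. A deficit of 0.075, for instance, would correspond to budding ten minutes early.

A deficit clearly beyond replicate variation supports a restraining role for the gene, although budding alone cannot distinguish earlier commitment from faster bud emergence.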